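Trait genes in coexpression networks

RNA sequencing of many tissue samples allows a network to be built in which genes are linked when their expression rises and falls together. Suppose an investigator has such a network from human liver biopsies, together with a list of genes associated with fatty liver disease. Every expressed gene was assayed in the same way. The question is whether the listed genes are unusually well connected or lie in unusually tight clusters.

Uniform measurement does not make all genes suitable controls. Genes in a shared programme, such as cholesterol synthesis, are regulated together, so a list rich in that programme inherits its topology. Controls chosen for equal degree leave this imbalance unaddressed.

The appropriate reference is a non-disease set with the same functional composition. Describe the network's genes using several dozen broad Gene Ontology processes, setting unannotated genes aside. Omit electronic annotations and, to avoid circularity here, those inferred from expression. Begin with a random non-disease set of the list's size and define d = Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ are the numbers of listed and control genes in process t. Annotations overlap, so processes cannot be filled independently. Replace randomly chosen members one at a time, undoing any change that fails to lower d, until d stabilises.

Construct 1,000 such sets and check their fit and diversity. Compare quartiles of connectivity and clustering, taking p as the proportion of sets at least as extreme. Experience with this approach comes mainly from protein networks, so present unmatched results alongside to see how much function matters here.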